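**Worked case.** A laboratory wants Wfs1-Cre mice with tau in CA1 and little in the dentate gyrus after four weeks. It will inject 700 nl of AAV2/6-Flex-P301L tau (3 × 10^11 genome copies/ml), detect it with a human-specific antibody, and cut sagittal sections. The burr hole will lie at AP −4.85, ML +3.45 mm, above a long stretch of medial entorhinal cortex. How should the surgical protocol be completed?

Confusion with the mouse's own tau need not detain us, because the antibody recognises only the human protein. The weaker assumption is that a marker means the same thing everywhere, when different neighbourhoods can hold different cells expressing it. In hatchling flatworms, *nanos* reliably identifies germ cells near the future testes, but near the future ovaries it also marks cells that are probably somatic.

Along this needle track, Wfs1 may similarly take in dentate-projecting stellate cells, though this is unconfirmed. Accepting any depth within the cortex risks labelling the very subfield meant to be spared.

Specify DV −3.3 mm. The driver alone is insufficient: empirically, this depth gives CA1-selective spread, while −3.7 gives dentate spread and less CA1 signal. Calibrate both depths with a Cre-dependent reporter, checking where axons terminate. In the study itself, record each injection's centre and ventral extent without seeing the hippocampal result, and never pool dorsal with ventral placements.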